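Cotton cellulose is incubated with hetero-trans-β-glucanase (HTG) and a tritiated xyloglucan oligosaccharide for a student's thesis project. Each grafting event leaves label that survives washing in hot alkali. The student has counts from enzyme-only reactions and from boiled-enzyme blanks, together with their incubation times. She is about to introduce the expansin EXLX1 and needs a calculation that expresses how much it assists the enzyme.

Pair reactions with and without EXLX1 at pH 4.5, 5.5, 6.0 and 6.8, at least in triplicate. The reason follows from how counts accumulate.

While incorporation is linear, counts C equal background B plus rate v multiplied by time t, so v = (C − B)/t. Verify linearity and mixture pH in each condition.

Call the unaided rate v₀(pH). Expansin changes it by an amount D(pH), giving v₁ = v₀ + D. The two measures of assistance are therefore D = v₁ − v₀ and R = v₁/v₀ = 1 + D/v₀.

Choosing HTG's optimum maximises v₀, but nothing requires D to be large there. If D is near zero, R is near one, however useful expansin is elsewhere. For these proteins, anticipate just that at 5.5, with the greatest stimulation at 4.5 and moderate stimulation at 6–6.8. HTG might loosen cellulose itself at its optimum, but this is untested, and the pattern has limited support. Her scan will check it.

Finally, a shrinking v₀ raises R even when D stays constant, so she should plot both against pH.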